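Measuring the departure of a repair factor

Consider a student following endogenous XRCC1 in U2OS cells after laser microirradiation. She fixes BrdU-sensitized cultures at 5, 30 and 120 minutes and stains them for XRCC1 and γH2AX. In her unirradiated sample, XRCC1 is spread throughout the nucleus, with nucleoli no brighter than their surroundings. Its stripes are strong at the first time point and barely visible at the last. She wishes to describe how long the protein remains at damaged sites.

Faint stripes can mislead when a protein is concentrated in nucleoli, as EXOSC10 is. That protein is first released with 40 nM actinomycin D for one hour, a dose chosen to inhibit RNA polymerase I while sparing polymerase II. The student's XRCC1, however, is already available throughout the nucleoplasm, so she needs no pretreatment and can read the fading as declining accumulation. She should plot the percentage of γH2AX stripes containing XRCC1 against time, scoring 20–30 cells per preparation in three independent experiments.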